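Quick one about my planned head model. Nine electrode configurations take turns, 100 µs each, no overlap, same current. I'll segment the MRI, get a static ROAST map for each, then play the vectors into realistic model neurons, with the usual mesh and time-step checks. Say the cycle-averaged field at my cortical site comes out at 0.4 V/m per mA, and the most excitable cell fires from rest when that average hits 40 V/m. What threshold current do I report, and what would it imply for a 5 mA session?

Your threshold comes from membrane polarisation driven by nine successive field vectors, repeating every 900 µs. Because you play those vectors into the neurons, any response of fast axonal membrane to individual pulses is already included. The cycle average simply labels the amplitude of that waveform, so it scales linearly with current, provided you define it the same way for both numbers.

The main physical question is whether tissue capacitance makes a static map wrong for a 100 µs pulse. Brain tissue's charge relaxation time at the relevant frequencies is roughly microseconds to ten microseconds, so the field should settle for most of each pulse. Skin and electrode interfaces are more capacitive, but a current-controlled source with adequate compliance largely absorbs that as a change in drive voltage. I would allow roughly ten to a few tens of percent in field error. That shifts the estimated threshold, but making 5 mA reach it would take a twentyfold error, so the static maps are adequate here.

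The other limit is that your cells start at rest. Neurons in an active brain can already be near firing, so a field too weak to recruit a resting cell may still bias spike timing. Your simulation would show no spikes whether or not that modulation occurred.

Report a model threshold of about 100 mA, from 40 divided by 0.4. That is the amplitude through whichever configuration is active, with no further factor of nine, because the duty cycle is already in the average. A 5 mA session gives a cycle-averaged field of 2 V/m, or 5% of threshold. It should not directly fire resting neurons at that site, although subthreshold modulation of ongoing activity remains plausible.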